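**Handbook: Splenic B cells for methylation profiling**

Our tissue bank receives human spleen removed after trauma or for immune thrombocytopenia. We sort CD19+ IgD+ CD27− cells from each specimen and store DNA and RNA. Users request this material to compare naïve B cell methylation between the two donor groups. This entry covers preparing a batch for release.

Each methylation profile averages everything sorted, including any memory cells. In blood, these can approach a third of computational CITE-seq naïve gates, depending on disease. Fluorescence sorts seem cleaner, for reasons unknown.

1. Sequence every fraction's receptors, because evidence is inconsistent, spleen may differ, and repeat staining cannot confirm identity.
2. Count mutations per sequence, since isotype overlooks unswitched memory. One or two are inconclusive.
3. Try CD20, CD21 and CD24 gates only after finding contamination, because they sacrifice cells and have only computational support.
4. Supply contamination estimates for sensitivity analyses, since refinement leaves disease confounding.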